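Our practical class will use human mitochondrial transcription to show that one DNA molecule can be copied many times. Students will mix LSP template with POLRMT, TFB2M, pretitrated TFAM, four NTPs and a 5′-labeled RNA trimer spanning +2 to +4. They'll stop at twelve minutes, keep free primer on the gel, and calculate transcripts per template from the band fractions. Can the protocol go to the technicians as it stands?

The demonstration hangs on an absolute number, obtained by counting incorporated primers. Any reluctance of the enzyme to use that primer lowers the number directly, and you can't judge such reluctance from a sequence match.

Your trimer is a case in point. It looks sensible because it ends on the first base after LSP's opening run of three, but it is an inefficient starter. The shortfall hasn't been quantified. If it brings the result down to one transcript per template or fewer, students will have no evidence of reuse, and may decide that each template works only once.

Amend the reagent list to specify the +1 to +3 trimer, labeled on its 5′ phosphate. Add a note that the homopolymer is deliberate, since it primes well although the reason remains open, and that the dinucleotide is no substitute, since it slips and forms dead ends. Have the technicians titrate the trimer to maximum yield and check the product's length beforehand. They should find about 5–10 transcripts per template.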